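An electrophysiologist would naturally assume that a neuron with a low locking score ignores a rhythmic stimulus. Yet alternating current applied to the cerebellum often makes thalamic cells fire at two opposite points in each cycle. The score averages these as opposing arrows, which cancel, although a histogram shows both peaks.

Similarly, a gene-editing guide can look inactive against a plasmid injected into zebrafish embryos. Whole-embryo DNA probably mixes edited copies from nuclei with untouched copies from the cytoplasm, so researchers isolate the nuclei first. In both cases, combining unlike parts makes a strong change look slight.

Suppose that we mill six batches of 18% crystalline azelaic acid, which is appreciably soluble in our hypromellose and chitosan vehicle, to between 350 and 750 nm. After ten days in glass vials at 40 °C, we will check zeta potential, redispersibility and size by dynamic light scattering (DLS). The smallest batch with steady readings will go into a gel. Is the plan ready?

The ranking rests on an average, which can stay quiet while one fraction transforms.

| Case | Overlooked | Obscured by |
|---|---|---|
| Neuron | One firing peak | The opposite peak |
| Embryo | Edited copies | Probably unedited copies |
| Suspension | Sparse needles | Prevailing nanoparticles |

The plan could therefore select a batch that has already recrystallised. Spike times can be reanalysed, but needles probably settle or escape sampling, so recalculating DLS results cannot be trusted to recover them.

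Add microscopy before ranking, since needles can coexist with acceptable size, polydispersity, zeta potential and redispersibility. In this system, the finest batches are also the likeliest to grow them, especially when warm. Inspect fresh, undiluted samples at 200× and 500×, and fail any with needles over 2 µm. Store the rest sealed at room temperature and 40 °C for ten days, inspect again, and choose only among needle-free batches.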